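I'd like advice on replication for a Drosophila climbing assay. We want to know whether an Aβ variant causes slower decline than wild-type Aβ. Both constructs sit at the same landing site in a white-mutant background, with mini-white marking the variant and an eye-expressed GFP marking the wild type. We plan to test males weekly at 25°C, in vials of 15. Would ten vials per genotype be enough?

Before counting vials, look at what else separates your groups: they are identified by different genes. Any effect of an identifier recurs in every replicate, so a larger sample only makes a biased answer more precise.

Your variant flies have some white function restored, while the controls have none, and white can influence behaviour. If mini-white helps them climb, you would call the variant milder when it isn't. If it hinders them, you could miss a real benefit. I can't tell you which, if either, happens in your stocks.

Intuition is a poor guide to this. In C. elegans with inducible muscle Aβ, the rol-6(su1006) marker makes worms roll abnormally, yet they paralyze later than worms with the same construct and an intestinal GFP marker. The cause is unknown, but the delay can pass for protection, so those strains should be compared only when they share a marker.

Apply that rule before settling your numbers. Put wild-type Aβ into the mini-white vector at the same site, and pilot it beside your existing wild-type line, which should reveal any marker offset. Use the variation between vials to size the main experiment, then spread those vials over at least three independent sets of crosses, always comparing mini-white variant with mini-white wild type.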